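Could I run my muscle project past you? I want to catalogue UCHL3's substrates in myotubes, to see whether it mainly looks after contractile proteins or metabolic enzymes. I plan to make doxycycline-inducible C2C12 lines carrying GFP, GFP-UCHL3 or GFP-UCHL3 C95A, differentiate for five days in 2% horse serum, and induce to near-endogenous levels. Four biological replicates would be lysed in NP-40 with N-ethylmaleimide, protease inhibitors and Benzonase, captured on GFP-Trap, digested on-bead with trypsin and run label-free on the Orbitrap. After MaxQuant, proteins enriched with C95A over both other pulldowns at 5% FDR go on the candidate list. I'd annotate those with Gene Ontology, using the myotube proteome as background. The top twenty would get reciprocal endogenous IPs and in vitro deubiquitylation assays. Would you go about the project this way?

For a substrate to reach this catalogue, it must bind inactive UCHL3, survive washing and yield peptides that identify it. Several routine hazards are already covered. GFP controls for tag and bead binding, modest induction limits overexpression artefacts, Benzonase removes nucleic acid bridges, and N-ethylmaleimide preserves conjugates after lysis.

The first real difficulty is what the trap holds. Could C95A be occupied by free ubiquitin and so bind substrates worse than wild type? The design cannot answer that, and what answer there is comes from limited experimental findings on the enzyme itself. This mutant brings down mono- and di-ubiquitin and can lose a substrate that wild type recovers, probably because its active site is plugged. How widely that applies is uncertain, but demanding enrichment over wild type risks rejecting real substrates.

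No planned control would flag the loss. GFP identifies sticky background, matched expression says nothing about whether the site is free, and four replicates would reproduce the same absence. After trypsin, free ubiquitin yields largely the same peptides as conjugated ubiquitin, so a plugged bait could even resemble a successful trap. Reciprocal IPs and cleavage assays examine only proteins that passed the filter. The wild-type pulldown could contain the missing substrates, but the analysis treats it as a negative control.

The pulldowns should therefore go ahead with a different selection rule. Compare wild type and C95A separately with GFP, keep anything enriched twofold at 5% FDR with either bait, and carry wild-type-only binders into both Gene Ontology and validation.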